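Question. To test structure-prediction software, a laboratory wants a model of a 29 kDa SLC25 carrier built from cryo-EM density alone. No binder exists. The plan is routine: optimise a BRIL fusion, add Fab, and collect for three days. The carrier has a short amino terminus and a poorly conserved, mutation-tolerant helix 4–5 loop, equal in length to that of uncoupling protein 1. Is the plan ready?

Model answer. The plan adds mass to locate the particle, but assumes that the mass and the target move as one. Where they don't, superimposing the mass scatters the target's atoms across many positions.

BRIL junctions can bend after optimisation, probably enough to hide this carrier's side chains. The builders would then need a prediction to assign the sequence, making their test circular. So the plan is not ready.

The first choice should be an epitope graft, which can support independent building, although its success in one carrier doesn't guarantee others. Take the roughly 20-residue helix 4–5 segment that a published nanobody binds in uncoupling protein 1. Substitute it without linkers or register shifts, and recreate its supporting residues. Copy Fab-contacting residues from TC-Nb4 into the nanobody, then assemble it with the chimera, the universal NabFab and the anti-Fab elbow nanobody. Require normal activity, coelution of all four and side chains in pilot helices before the long collection. Omit the grafted loop when scoring predictions, because it is not native structure.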